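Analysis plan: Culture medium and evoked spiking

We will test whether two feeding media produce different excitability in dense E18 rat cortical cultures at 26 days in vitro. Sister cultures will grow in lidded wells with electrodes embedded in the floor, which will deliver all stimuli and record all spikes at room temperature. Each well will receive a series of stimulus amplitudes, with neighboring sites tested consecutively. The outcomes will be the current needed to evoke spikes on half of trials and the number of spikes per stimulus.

The electrodes are fixed beneath the cells, so nothing approaches, presses on or streams fluid at a neuron during the session. That matters because cultures of this type and age respond to a pressurized patch pipette with a spreading calcium plateau, which briefly makes about a third of nearby neurons more excitable. Patch recordings therefore call for a 10-minute wait after each seal. Here the mechanical trigger is absent, and the ordinary schedule and analysis apply.

For each sorted unit, we will fit a logistic curve of spike probability against stimulus current and take its midpoint as the activation threshold. Evoked spikes will be counted in the same poststimulus window at every amplitude. We will then summarize both outcomes by well, since medium is assigned to whole wells.

Sites will be tested consecutively as planned. We will compare the well summaries in a mixed model, with medium as a fixed effect and culture preparation as a random effect, and report each difference with its 95% confidence interval.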